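# Labeling the acidic core of tumor spheroids with pHLIP

In large, minimally necrotic HCT116 colorectal spheroids, fluorescent pH-low insertion peptide (pHLIP) variant 3 labels the core much more brightly than the rim. Rather than fading inward, the signal is moderate in the outer 50 µm, dips at 50-100 µm, and rises in the core.

Core labeling requires the pH-responsive peptide, which inserts into membranes in acid, whereas rim labeling is nonspecific. K-pHLIP, a non-inserting control, labels the rim about equally but leaves the core unlabeled. Counting every labeled cell as acidic therefore wrongly includes the rim. Retained peptide may build up enough in the core to outweigh limited penetration, but this has not been shown.

The following procedure is workable, though not proven better than others.

1. Seed 750 cells per well in ultra-low attachment 96-well plates, in DMEM with 10% fetal bovine serum. Spin for 5 minutes at 600 rpm. Use spheroids at 4-7 days, when they are large but have little necrosis, which can interfere with labeling. No minimum diameter is established.
2. For sorting, incubate intact spheroids for 24 hours with 2 µM Alexa 568 pHLIP variant 3 and a matching dose of Alexa 594 K-pHLIP. For imaging, start with the same conditions, but apply each peptide to separate spheroids.
3. For imaging, wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm equatorial cryosections. Keep gain and exposure constant.
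4. Plot intensity against depth, and count only regions labeled by pHLIP and not by the control as acidic. Numerical pH values require independent calibration.
5. For sorting, dissociate with Accutase, compensate for spectral overlap, and collect pHLIP-positive, K-pHLIP-negative cells. Use pHLIP-negative cells as the non-acid comparison.

The profile is not established for other cell lines, small or necrotic spheroids, or shorter incubations. Depth does not affect peptide access in monolayers or cells dissociated before labeling, so compare those directly with the control.

Before sorting, check sections from spheroids given each peptide and a fixable dead-cell stain. If a viable core is labeled only by pHLIP, proceed. If signal follows dead cells, use younger spheroids. If both peptides label the core, measure pH independently. If the core is dim, vary spheroid size and incubation time.

If you cannot run this check, label with both peptides and take the pHLIP-positive, K-pHLIP-negative fraction as your presumed acid-exposed cells.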